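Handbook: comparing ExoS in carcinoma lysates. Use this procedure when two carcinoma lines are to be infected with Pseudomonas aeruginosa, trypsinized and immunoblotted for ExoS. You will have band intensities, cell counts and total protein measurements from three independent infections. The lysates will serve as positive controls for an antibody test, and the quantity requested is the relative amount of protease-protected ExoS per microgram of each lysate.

Trypsin-protection blots can mislead when a stronger band is taken to mean more injection from surface bacteria. The rat lines MTC and MTLn3 bind about equal numbers of bacteria while differing several-fold in both uptake and protected ExoS, so a claim about route calls for separate internal and external counts. Here the request concerns only how much protected ExoS each lysate holds. The antibody test can use that protein however it arrived, and the ordinary blot is enough.

1. Infect both lines with the same culture, medium, dose and duration, so that the preparations are comparable. Include uninfected wells to reveal cross-reacting host bands.

2. Wash and trypsinize both lines identically to remove exposed ExoS. Digest a detergent-lysed sample too, because loss of its band confirms that the enzyme can destroy accessible protein.

3. Stop the digestion with trypsin inhibitor and wash the cells before lysis. Enzyme carried into the lysate would degrade the protein you want to measure.

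4. Lyse both lines in the same buffer and collect the same fraction. The result applies to that fraction, so it must be the material you will hand over.

5. Measure total protein and load equal amounts on one gel. Add a dilution series of one lysate to confirm that the bands fall in the linear range, since saturation hides differences.

6. Subtract background and normalize each band to a total protein stain, which corrects for uneven loading and transfer. Calculate the ratio between lines within each infection.

7. Report all three ratios so that users can see the variation between preparations. Label the result "protease-protected, cell-associated ExoS per microgram of lysate," which describes exactly what was measured.

No bacterial staining is needed for this job. Use the lysate with more ExoS as the strong positive control and release both for the antibody test.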